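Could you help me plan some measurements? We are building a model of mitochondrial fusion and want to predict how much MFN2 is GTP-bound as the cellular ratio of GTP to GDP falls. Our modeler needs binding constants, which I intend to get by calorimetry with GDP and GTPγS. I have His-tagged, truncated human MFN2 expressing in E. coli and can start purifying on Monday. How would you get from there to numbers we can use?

Most people would purify in 400 mM salt with 5 mM magnesium and start titrating. That gives mostly MFN2 dimers still holding E. coli nucleotide, so your model would inherit fits distorted by occupied sites. On Monday, leave out magnesium and use 1 M NaCl for both lysis and the nickel column. Dialyze overnight in 800 mM NaCl, still without magnesium. Only then gel-filter into buffer containing 150 mM KCl and 5 mM MgCl₂. Collect binding data once HPLC of denatured protein shows no nucleotide and light scattering shows monomer.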